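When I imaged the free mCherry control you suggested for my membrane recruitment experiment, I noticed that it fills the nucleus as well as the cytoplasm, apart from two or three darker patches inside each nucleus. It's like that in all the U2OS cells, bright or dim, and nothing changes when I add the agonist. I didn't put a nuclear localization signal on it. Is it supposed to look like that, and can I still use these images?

Yes, that's exactly how free mCherry should look, and you can use the images. At about 27 kDa, it's small enough to diffuse through nuclear pores without a localization signal. The darker patches are almost certainly nucleoli, which are densely packed and partly exclude it. The same pattern in bright and dim cells, with no response to agonist, is what you want from this control.

For the analysis, measure a cytoplasmic region away from the nucleus and cell edge, subtract background, and normalize each cell to its own pre-agonist baseline. Treat your recruitment probe the same way, using cells of similar brightness imaged with the same settings. A flat mCherry trace then argues that the probe's response isn't caused by focus drift, a shape change or the addition itself.

If your probe also enters the nucleus, leave that pool out of its measurement too, since it exchanges slowly with the cytoplasm and would blunt the apparent response.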